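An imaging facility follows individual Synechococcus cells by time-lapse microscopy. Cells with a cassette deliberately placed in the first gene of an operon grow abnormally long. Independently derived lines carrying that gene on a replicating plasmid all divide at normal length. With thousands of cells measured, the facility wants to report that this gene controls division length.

**1. Do so many consistent measurements identify the gene?**

No. The plasmid could have reactivated downstream genes in every line, apparently by recombining with the chromosome. Evidence on how commonly this happens is scarce.

**2. What should be checked?**

Quantify downstream RNA in the imaged cultures, including wild-type, mutant and empty-vector controls. In the rescued lines, look for integration by Southern blot and for repair by PCR with primers beyond the cloned sequence.

**3. When does the gene earn the credit?**

It suffices if length normalizes while downstream genes remain silent. If their expression recovers, the rescue points only to the operon.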